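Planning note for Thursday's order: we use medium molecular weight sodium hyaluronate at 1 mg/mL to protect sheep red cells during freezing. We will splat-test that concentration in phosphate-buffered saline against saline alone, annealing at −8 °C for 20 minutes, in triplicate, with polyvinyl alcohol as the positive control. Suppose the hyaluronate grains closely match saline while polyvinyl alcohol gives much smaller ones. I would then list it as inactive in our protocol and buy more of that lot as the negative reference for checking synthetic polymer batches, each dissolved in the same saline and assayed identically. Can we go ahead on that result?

What must this reference do? It must leave ice grain growth unchanged under the conditions used for the polymer batches. The proposed test uses the same lot, saline and annealing conditions. So it measures the very property you need.

Could the saline mislead me? Splat tests without enough salt can give false positives, because little liquid remains between grains. Saline freezes near −0.6 °C, so at −8 °C roughly 7% stays liquid. That is enough for grains to coarsen normally.

Does hyaluronate shift that balance? At 1 mg/mL, it adds about 2.5 millimolar sodium to roughly 150 already present. That is negligible. Freezing concentrates the polymer to around 15 mg/mL in the channels, which makes them viscous. But water still diffuses readily through such a loose network. Any important slowing would also have appeared as smaller grains.

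Could twenty minutes be too short to show a difference? Polyvinyl alcohol gives much smaller grains in that time, so the assay separates active from inactive samples. Triplicates could miss a slight effect, but that would hardly matter for this use. Higher concentrations might behave differently, but you are keeping 1 mg/mL.

Does protecting red cells contradict a negative result? I do not think so. A polymer can protect cells through effects on membranes or the unfrozen solution without slowing recrystallization. The result gives no reason to remove it from the freezing mixture. And what about variation in chain length or impurities? Buying the same lot largely removes that concern.

Yes, I would go ahead on that result, and I am fairly confident. List it as inactive for ice recrystallization inhibition at 1 mg/mL in this assay, and place Thursday's order.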